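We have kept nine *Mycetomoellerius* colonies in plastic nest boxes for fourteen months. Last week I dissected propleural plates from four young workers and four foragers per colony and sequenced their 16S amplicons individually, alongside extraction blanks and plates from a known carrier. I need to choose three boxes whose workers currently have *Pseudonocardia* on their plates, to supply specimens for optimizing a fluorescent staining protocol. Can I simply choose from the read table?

Yes, you can. Time in nest boxes matters when a detection is used to say what a species carries in nature, because captive ants can acquire cuticular bacteria that wild ones lack. You only need specimens that bear the bacterium now, and a population acquired indoors will serve for staining. Your reads also come from the very body part you intend to stain.

1. Run your usual quality filtering and assign the sequence variants to genus. Count *Pseudonocardia* specifically, since other Actinobacteria can also live on the plates and a white bloom does not tell them apart.
2. Check the controls. The known carrier should be clearly positive, and the blanks should contain little or no *Pseudonocardia*. Repeat any batch in which either check fails.
3. Call a worker positive when its signal stands clearly above the blanks. The genus need not dominate the library. Set aside samples with too few reads to judge.
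4. For each box, tabulate the number of positive workers and their median relative abundance. Keep young workers and foragers separate, because abundance changes with age.
5. Choose the three boxes with the most consistently positive workers, and use relative abundance to break ties. Read fractions are only a rough guide to how many cells you will see.
6. Take specimens soon, from the age class with the most reliable signal. Examine a few under the microscope before preparing a large batch, and include an unstained specimen, since cuticle can fluoresce by itself.
7. Record the box, worker age class and sampling date for each specimen, and describe the material as coming from laboratory colonies.

The table you already have is enough to make this choice, so go ahead without any new collecting.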